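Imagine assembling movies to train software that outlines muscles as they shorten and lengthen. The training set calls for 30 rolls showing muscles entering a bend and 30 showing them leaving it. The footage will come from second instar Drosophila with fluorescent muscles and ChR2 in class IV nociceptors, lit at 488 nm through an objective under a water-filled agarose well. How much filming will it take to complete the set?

Every roll has a direction and a visible phase, and an even split in one does not imply an even split in the other. Let p be the fraction showing relaxation. On average, N rolls provide pN lengthening examples and (1 − p)N shortening ones. Filling both classes therefore takes roughly the larger of 30/p and 30/(1 − p).

Assuming p = 0.5 gives 60 rolls. Under these conditions, however, p is near 0.2 even though directions are balanced, which gives 150. Allowing six rolls per relaxing view, a cushion not yet put to the test, makes it 180. The larva count is much higher because few animals roll.

Since p governs the cost, estimate it from about 20 rolls. If it is near a half, proceed. If it is low, see whether far-side stimulation reverses the skew, which is uncertain partly because imaging light also excites ChR2. Otherwise, film the larger number. Should that be impractical, activating the downstream Goro neurons gives both orientations, with an unknown effect on p. Adopt that trigger only if 20 further rolls show p rising.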